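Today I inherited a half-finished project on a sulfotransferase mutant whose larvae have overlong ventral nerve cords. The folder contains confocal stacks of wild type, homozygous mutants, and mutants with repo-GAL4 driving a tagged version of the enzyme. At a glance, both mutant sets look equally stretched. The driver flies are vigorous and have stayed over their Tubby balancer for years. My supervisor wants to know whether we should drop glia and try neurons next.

The driver has never lost its balancer, and that catches my eye. It fits with repo-GAL4 being a homozygous lethal insertion in repo, which governs glial differentiation. Our rescue larvae therefore have a second mutation that the comparison larvae lack. A vigorous stock tells me little about its effect in a mutant, where one copy can add something approaching half to the cord's length. That estimate rests on little evidence, so I must check our own flies.

I will write W for the wild-type mean, M for plain mutants, D for mutants with the driver alone, and R for mutants with driver and construct. The folder gives me R − M, which equals (D − M) − (D − R). A value near zero could mean that nothing happened, or that substantial rescue balanced substantial harm. Getting D is my priority.

1. I will cross for homozygous mutants with one driver copy, with and without one UAS copy, keeping the driver chromosome and imaging reporter identical. Fresh wild types will grow alongside them.
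2. I will dissect at a matched stage and reject Tubby larvae, since their squat bodies lessen elongation.
3. I will calculate D − R with its confidence interval, then the fraction rescued, (D − R)/(D − W). A partial value may include repair of the driver's damage and need not mean that the original defect is fixed.
4. If capacity allows, I will rear plain mutants for D − M, UAS-only mutants for leak, and driver-carrying wild types to see whether the driver acts alone. Should D and M agree tightly, the old baseline will do.
5. I will confirm with an independent driver after checking its expression. Rescue with gcm-GAL4 would not establish glial action, because it is also active in hemocytes.

For today, I will tell my supervisor that the cords do not look normal, but that we have no grounds yet to drop glia.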